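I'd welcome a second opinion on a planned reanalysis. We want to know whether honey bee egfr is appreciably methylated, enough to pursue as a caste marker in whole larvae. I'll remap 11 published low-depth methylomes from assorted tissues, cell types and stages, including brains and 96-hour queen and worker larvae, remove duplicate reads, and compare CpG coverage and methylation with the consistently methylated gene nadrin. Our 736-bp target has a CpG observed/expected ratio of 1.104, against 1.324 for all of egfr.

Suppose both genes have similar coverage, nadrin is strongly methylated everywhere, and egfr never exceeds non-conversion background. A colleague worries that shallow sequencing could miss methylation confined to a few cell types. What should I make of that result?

The obvious reading is that egfr is essentially unmethylated. Nadrin shows that these libraries and your pipeline detect methylation at comparable coverage. The CpG observed/expected ratios agree, since methylated honey bee genes tend to be depleted of CpGs, whereas both your target and the whole gene are above 1.

Your colleague is right that a few reads at one site can miss a methylated minority. To overturn your decision, though, that minority would have to supply enough of a larva's DNA to give a usable marker while escaping detection in every dataset. Low depth does not select against methylated molecules, and summing over the many CpGs in egfr samples far more molecules than any single site does. Appreciable regional methylation should therefore lift the total above non-conversion background.

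What could remain hidden is something like a cell type contributing 1% of larval DNA. Even if it were fully methylated in one caste and unmethylated in the other, it would shift a whole-larva measurement by only about one percentage point. The dilution that hides it in these data would also make it a poor marker in your assay. You also have the directly relevant material, 96-hour queen and worker larvae, with neither above background.

The straightforward reading holds: egfr is not appreciably methylated in these samples, and I would not pursue its methylation as a whole-larva caste marker.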